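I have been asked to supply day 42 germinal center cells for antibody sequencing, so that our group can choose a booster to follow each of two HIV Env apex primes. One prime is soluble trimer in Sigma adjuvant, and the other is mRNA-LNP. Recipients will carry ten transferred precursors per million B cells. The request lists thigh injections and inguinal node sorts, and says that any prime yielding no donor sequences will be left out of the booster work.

I cannot sequence descendants of cells that were never primed, so recruitment comes first. The thigh injections worry me. Soluble apex trimer in Sigma adjuvant can leave rare precursors nearly untouched by that route, even when the same amount primes intraperitoneally. We could abandon a usable prime because of where I put the needle.

I will therefore source the protein-primed cells from spleens of intraperitoneally immunized mice. I will retain thigh-injected protein as a route control, especially as the evidence comes from only one trimer and adjuvant, with no proven mechanism.

1. I will verify precursor frequency in spare recipients' spleens and immunize 24 hours after transfer.
2. Each intraperitoneal dose needs 10 μg of trimer in 100 μL of PBS, mixed with 100 μL of adjuvant for 25 minutes or longer. I will deliver all of it through a 26–27G needle, angled about 30° into the lower right abdomen.
3. The mRNA stays in the thighs, at 10 μg in 100 μL total, subject to our approved volumes. All thigh groups get inguinal node collections.
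4. I will check early protein priming on day 8, compare groups on day 13, and sort on day 42.
5. At each harvest, I will record the donor percentage among germinal center B cells and establish specificity using antigen and epitope-knockout probes.
6. Before reporting an empty sort as failure, I will examine epitope-specific serum IgG and an intraperitoneal positive control seeded at about 100 precursors per million. Host germinal centers alone cannot tell me that the epitope was intact.

I should also ask about precursor affinity, since weak binders may respond roughly tenfold less to protein than to mRNA even with this plan. My report will attribute sequence differences to whole regimens, because route, tissue, effective dose and membrane anchoring all vary. If the group specifically needs an intramuscular prime, the thigh arm addresses that in mice, without predicting primate results.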